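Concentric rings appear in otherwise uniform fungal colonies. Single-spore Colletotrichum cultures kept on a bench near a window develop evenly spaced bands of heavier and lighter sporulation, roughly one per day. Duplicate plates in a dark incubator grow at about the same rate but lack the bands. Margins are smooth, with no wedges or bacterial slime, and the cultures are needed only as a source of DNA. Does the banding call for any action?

No, the banding needs no action. It is normal zonation caused by the daily cycle of light and dark at the window, perhaps helped by temperature swings. Light stimulates sporulation in many Colletotrichum species, which explains both the one ring per day and the uniform plates in the dark. The bands are genetically the same, so either set of plates will do for DNA.

For extraction, scrape about 50 to 100 mg of young mycelium from near the margin, taking as little agar as possible. Older, darker growth tends to carry more pigment and polysaccharide, which can inhibit PCR.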